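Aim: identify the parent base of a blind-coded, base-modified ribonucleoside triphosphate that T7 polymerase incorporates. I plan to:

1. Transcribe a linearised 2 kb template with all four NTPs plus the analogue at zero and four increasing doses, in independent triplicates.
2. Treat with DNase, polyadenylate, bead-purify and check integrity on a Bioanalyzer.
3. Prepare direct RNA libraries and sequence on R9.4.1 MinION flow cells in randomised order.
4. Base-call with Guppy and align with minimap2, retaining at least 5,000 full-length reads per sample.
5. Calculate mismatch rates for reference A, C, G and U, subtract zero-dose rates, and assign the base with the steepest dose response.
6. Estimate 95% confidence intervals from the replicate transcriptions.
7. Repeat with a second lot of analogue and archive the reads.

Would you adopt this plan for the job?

The assignment rests on the assumption that an incorporated analogue produces base-calling errors mainly at the positions it occupies. Several other concerns are already handled. Direct RNA sequencing has a high background error rate, but the zero-dose subtraction and read depth should reveal a modest increase. A 2 kb template offers many contexts for each base, and the added poly(A) tail falls outside the alignment. Selecting full-length reads could discard heavily modified molecules, although that would mostly weaken the response.

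The central assumption is less secure. An R9.4.1 pore senses roughly five nucleotides at once, so one modified base disturbs the current across several successive positions. Guppy interprets that disturbance using a model of ordinary bases. Depending on the chemistry, it may miscall the modified position, introduce a deletion, or call that position correctly and miscall a neighbour. A modified C, for example, could raise mismatches chiefly at adjacent A or U positions.

Averaging across contexts helps if the error at the modified position dominates, as it often does for pseudouridine, but you cannot assume that for an unknown. The four bases also differ in how readily they are miscalled, so the steepest slope may simply identify the most vulnerable neighbour. That artefact would increase with dose, give narrow confidence intervals and recur with the second lot, making a wrong answer look convincing.

I would not adopt the plan as written. I am confident that misassignment is a real risk, although its size depends on the analogue. My one change would be to base the assignment on nucleotide omission. Run four transcriptions, each lacking one ordinary NTP, with and without the analogue, and look for restored full-length RNA on the Bioanalyzer. Use a short template whose transcript requires all four bases, so that complete substitution is less likely to stall the polymerase. The omission that the analogue rescues shows which nucleotide it replaces, which is much more direct evidence of its parent base.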